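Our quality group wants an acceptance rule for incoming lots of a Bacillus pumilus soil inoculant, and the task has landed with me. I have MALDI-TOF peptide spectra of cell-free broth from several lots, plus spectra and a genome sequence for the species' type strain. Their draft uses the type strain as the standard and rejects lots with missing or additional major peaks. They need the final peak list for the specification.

Before setting any rule, I need to know whether the standard resembles a good lot. The type strain can show no pumilacidin even though it has the genes. Its spectrum could therefore make a productive lot look contaminated, while a list predicted from its genome could fail the standard itself. The specification has to rest on measurements of the actual production strain.

The broth data are also insufficient. Pumilacidins remain largely on the cells, and supernatants may match simply because they share bacillibactin, which many species make.

First I will obtain authenticated production stock, a verified pumilacidin producer and some independent isolates to run beside the type strain. Each goes onto LB, tryptic soy and glucose–glutamate production medium, with several harvests between roughly 8 and 72 hours.

Next I will prepare surface extracts in 50% acetonitrile with 0.1% trifluoroacetic acid, keeping supernatants as separate samples. I will acquire at least m/z 800–3500 in positive reflector mode, using cyano-hydroxycinnamic acid.

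In the extracts I will search for pumilacidins, 14 Da apart around 1050–1150, and plantazolicin near 1336.5. In broth I will mark bacillibactin at 883.4 and its adducts at 905.4 and 921.4 as uninformative about species. A peak earns a name only after I check medium blanks, the +22 and +38 Da adducts, and fragments.

Only products that the production strain gives reproducibly, in a stated medium, time and fraction, will enter the specification. A missing marker will trigger a review of the producer control and a protein fingerprint. If both are sound and the marker stays missing throughout the conditions and fractions, we report it as not detected there, without calling the lot misidentified.

Few strains per species have been characterized this way, so I will try the rule on our own known good lots before release.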